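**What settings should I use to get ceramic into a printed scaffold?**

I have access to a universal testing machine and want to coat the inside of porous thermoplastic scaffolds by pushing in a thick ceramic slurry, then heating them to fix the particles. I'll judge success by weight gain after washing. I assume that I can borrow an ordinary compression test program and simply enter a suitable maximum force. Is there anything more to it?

**Best answer**

Yes, set the crosshead to 100–200 mm/min. Compression programs commonly run at 1–5 mm/min, which gets you to the requested force with only a sparse coating. More ceramic is retained as you speed up, until the benefit runs out at about 100 mm/min.

That behaviour and the following amounts apply to printed polylactic acid with 400 µm pores, using 60% w/w calcium carbonate in water, particles smaller than 30 µm, and a mould from which some water can escape.

1. Squash a spare to find where it yields, and stay below that load. Force over bore area gives nominal pressure, so 1200 N in a 12 mm bore is around 10 MPa.
2. Weigh the dry scaffold and add slurry. Use 1 mL for a piece 9.8 mm in diameter and 7 mm tall.
3. Make one uninterrupted stroke at 100–200 mm/min to your chosen load. It's fine for the packing to stay damp. Look for overshoot with a spare beforehand, and try a lower stop trigger as the first fix.
4. Remove the piece, keeping the caked powder on as a support. Give it 45 minutes just above its melting peak, which means 155 °C in this system. After an hour, the pores will be narrower than 300 µm.
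5. Once it is cool, give it 30 minutes of sonication in water and dry it.
6. Work out weight gained over final weight, and slice a sample open. You should find roughly 6–8% ceramic, particles in the interior, around 60% surface coverage and pores near 350 µm.

For substantially different materials, pores, slurry or moulds, compare a few pieces at 5, 100 and 200 mm/min with everything else fixed, and use a speed on the mass gain plateau. For the system above, go straight to a load below yield at 100–200 mm/min.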